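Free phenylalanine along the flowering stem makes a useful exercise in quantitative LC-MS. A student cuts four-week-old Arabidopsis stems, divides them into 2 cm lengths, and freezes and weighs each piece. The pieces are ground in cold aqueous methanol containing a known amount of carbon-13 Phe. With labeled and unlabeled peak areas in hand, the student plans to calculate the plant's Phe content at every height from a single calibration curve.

A single curve is appropriate. Upper segments need a much lower range for labeled Phe when it enters a living stem through the cut, because the lignifying base apparently consumes it on the way. Here the label arrives in the extraction solvent, so every sample receives it directly after metabolism has stopped. Endogenous Phe is fairly uniform along the stem, at tens of nmol/g. Convert each unlabeled-to-labeled area ratio to an amount ratio using the curve, multiply by the nanomoles of standard added, and divide by fresh weight.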